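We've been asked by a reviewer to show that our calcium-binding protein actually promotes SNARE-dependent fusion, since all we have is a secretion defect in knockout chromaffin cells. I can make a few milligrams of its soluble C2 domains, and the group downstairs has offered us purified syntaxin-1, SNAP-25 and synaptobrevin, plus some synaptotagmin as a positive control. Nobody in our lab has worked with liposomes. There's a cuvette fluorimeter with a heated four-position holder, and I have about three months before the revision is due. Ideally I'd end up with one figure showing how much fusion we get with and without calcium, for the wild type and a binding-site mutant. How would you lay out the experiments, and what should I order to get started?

Use an NBD/rhodamine lipid-mixing assay.

1. Order POPC, DOPS, PIP2, NBD-PE, rhodamine-PE, octyl glucoside, Nycodenz, dialysis cassettes and Triton X-100.
2. In month one, reconstitute by dialysis and flotation: synaptobrevin (1:200 protein:lipid) with 1.5% of each dye, and syntaxin/SNAP-25 (1:500) with 1% PIP2, both with 15% PS. Get synaptotagmin stimulation working first.
3. In month two, mix labelled and unlabelled vesicles 1:4 at 37 °C, reading at 460/538 nm. Run wild type and mutant (1 to 10 µM) in 0.2 mM EGTA, with or without 1 mM free calcium. Normalise to Triton.
4. In month three, complete three independent preparations, including SNARE-only, SNARE-free and soluble synaptobrevin controls. Also compare matched pairs at 1:1 with the dyes on either side, since synaptotagmin's stimulation can depend strongly on this, and your protein's might.

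Plot traces and initial rates for both orientations. If they disagree, neither measures how much fusion occurred. Add content mixing, also both ways, if the reviewer wants proof of full fusion.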